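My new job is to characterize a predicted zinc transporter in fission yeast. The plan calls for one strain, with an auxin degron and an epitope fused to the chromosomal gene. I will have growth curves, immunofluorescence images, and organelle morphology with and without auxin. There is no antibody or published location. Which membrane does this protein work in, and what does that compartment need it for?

Ordinarily I would see a normal growth curve and trust the staining. But growth can't vouch for location. A putative Toxoplasma transporter appears misplaced with a degron on an end that accepts small tags, and those cells grow normally. Whether that extends to yeast isn't established, so I need to look.

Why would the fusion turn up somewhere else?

The cause is unresolved. The degron might interfere with processing and trafficking, or the epitope, untranslated region or parent strain might be responsible. A little correctly delivered protein could explain the healthy growth.

I'll knock a small epitope into a separate strain and image both without auxin, at matched cell-cycle stages, with a marker for the expected compartment and a long exposure for weak signal. Before trusting depletion, I'll require normal untreated growth and shape, efficient degradation, rescue by a copy lacking the degron, and agreement with an independent knockdown.

If the patterns conflict, my working location will come from the small epitope, and the validated degron strain will do the depletion.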